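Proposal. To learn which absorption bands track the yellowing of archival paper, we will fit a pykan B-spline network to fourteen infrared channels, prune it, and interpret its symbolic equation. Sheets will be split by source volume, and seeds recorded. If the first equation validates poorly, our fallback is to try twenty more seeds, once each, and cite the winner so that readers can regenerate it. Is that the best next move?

Review. The fallback treats an equation's quality as a property of its seed. Yet a seed governs only random draws, and a later choice among closely matched functions may hinge on rounding that it doesn't control. That is probably what happens in pykan, where identical runs can share a network score to six decimals and deliver either sound or worthless formulas. Your winner might be a fortunate conversion that readers cannot recover, while a poor copy could misrepresent the bands that its network uses.

First establish what failed. Calculate validation fidelity, the equation's R² against the network's predictions, alongside the accuracy of both. Then spend the extra runs on about ten seeds, repeating at least three about six times, including the worst and the one to be cited. Preserve every formula, count fidelity below a provisional 0.5 as failure, and publish the chosen coefficients with both spreads. If conversion proves erratic, cross-validate Chebyshev, power and Gaussian radial edges, and interpret the resulting network directly, since it is already an equation.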